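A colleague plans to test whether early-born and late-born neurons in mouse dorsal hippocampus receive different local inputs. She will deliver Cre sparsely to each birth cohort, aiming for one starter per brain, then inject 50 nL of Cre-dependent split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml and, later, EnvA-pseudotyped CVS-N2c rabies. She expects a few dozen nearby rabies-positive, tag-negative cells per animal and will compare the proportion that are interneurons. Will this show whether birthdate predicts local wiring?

Even without Cre, this preparation labels up to about 20 local cells per brain, and their lack of clear tag staining makes them look like inputs. Among a few dozen cells, that could create or hide a difference between cohorts.

She should add a few no-Cre mice with the same virus lots, doses and survival time, counting local and distant cells separately. Brains at or below the highest local control count are indistinguishable from background. Elsewhere, she should subtract that count from both the interneurons and the local total. If the control maximum were 16, then 28 interneurons among 40 cells would become 12 of 24, falling from 70% to 50%. This tests the claim, but is not a validated connectivity measure.

Why would rabies enter without Cre? Probably the helper leaks enough TVA receptor to admit it, but too little tag to stain. The controls are needed whatever the explanation.

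She should claim a birthdate effect only if the cohort with the higher interneuron share stays ahead after its counts are reduced.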